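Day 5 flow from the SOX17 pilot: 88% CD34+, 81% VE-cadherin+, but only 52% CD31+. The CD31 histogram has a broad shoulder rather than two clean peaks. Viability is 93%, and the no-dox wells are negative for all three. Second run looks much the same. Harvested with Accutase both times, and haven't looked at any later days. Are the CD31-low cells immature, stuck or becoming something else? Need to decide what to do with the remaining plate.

Most likely they are immature or incompletely converted. SOX17 alone turns on CD34 and VE-cadherin, but CD31 lags and needs FGF2, which VEGF cannot replace. With 81% VE-cadherin positivity, most of your CD31-low cells must already carry that marker. A shoulder fits cells still gaining expression, although one time point cannot exclude a stall.

Keep the plate going. Withdraw dox if it is still on, and replate most wells at about 20,000 to 40,000 cells/cm² on fibronectin or collagen IV in EGM-2 or similar with 25 to 50 ng/mL FGF2. Leave a well or two unpassaged as insurance, then repeat flow around days 8 and 11.

First, check CD31 within the CD34+ VE-cadherin+ gate in your existing files. Accutase or weak staining could contribute, so compare a short Accutase harvest with EDTA next time, using titrated antibody and HUVECs if available.

If the whole shoulder moves up and VE-cadherin holds, you can simply harvest later. If CD31 stays low with VE-cadherin retained, they may be stalled, so confirm they had at least 500 ng/mL dox for four to five days, with replating and FGF2 from day 2. If so, check the maintenance medium before raising doses, since mTeSR-grown cells can convert less completely. Try about three passages in E8 before induction, alongside your current medium, as the gain may vary by line. Falling VE-cadherin with rising PDGFRβ suggests mesenchymal drift or overgrowth, for which I would enrich for VE-cadherin and add 10 µM SB431542. Add CD43 and CD45 if round, floating cells appear.

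Count cells at each harvest, since a rising percentage could also reflect loss of the dim cells.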